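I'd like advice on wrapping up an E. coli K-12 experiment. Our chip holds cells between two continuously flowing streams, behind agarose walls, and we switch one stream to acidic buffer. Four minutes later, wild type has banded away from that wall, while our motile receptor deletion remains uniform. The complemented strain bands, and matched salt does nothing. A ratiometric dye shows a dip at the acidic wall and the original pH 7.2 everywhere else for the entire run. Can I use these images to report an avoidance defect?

Yes, go ahead with your endpoint comparison. Late bands can mislead when a dose of acid lowers pH throughout a chamber, mixing up navigation with behavior in acidified medium. Your dye shows a local gradient against an unchanged background, so that cause is absent and needle experiments are unnecessary.

Measure the fraction of cells near the acidic wall at four minutes in independent cultures, and compare the deletion with wild type and the complemented strain. Report that the receptor is required for avoiding this gradient, leaving direct proton detection open.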